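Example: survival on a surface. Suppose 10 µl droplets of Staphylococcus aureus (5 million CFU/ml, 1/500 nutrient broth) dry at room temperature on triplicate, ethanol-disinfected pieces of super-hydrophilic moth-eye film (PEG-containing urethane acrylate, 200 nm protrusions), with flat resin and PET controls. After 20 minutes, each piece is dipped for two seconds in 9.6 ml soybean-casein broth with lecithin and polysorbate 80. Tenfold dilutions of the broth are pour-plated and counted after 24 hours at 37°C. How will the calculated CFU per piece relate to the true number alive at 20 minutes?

A plate count measures only the live cells that leave the surface and enter the broth. Each piece receives about 50,000 CFU, and the calculation assumes that essentially all survivors are recovered. Lecithin and polysorbate 80 neutralise residual antimicrobials and help wetting, but detaching dried bacteria usually takes vigorous rinsing, vortexing or sonication.

Could live cells simply stay on the film? Here that is likely. On a super-hydrophilic surface, 10 µl spreads into a thin layer and can dry within minutes, drawing the cells down against the protrusions. A two-second dip gives little time for rehydration and almost no shear. The controls will not cancel this loss, because droplets on flat resin and PET spread less and may still be wet at 20 minutes, so their cells rinse off much more easily.

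The calculated CFU per piece will therefore probably underestimate the true number alive, most severely on the moth-eye film. Rapid drying or the surface itself may also kill cells, but this count cannot separate death from retention, and even an apparent large log reduction would not establish killing.

To measure survival, vortex or gently sonicate each piece in the broth, using conditions checked to preserve viability. Then examine what remains by live/dead staining and by culturing the washed piece under agar. Growth from a piece whose rinse gave few colonies would reveal survivors that the count missed.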